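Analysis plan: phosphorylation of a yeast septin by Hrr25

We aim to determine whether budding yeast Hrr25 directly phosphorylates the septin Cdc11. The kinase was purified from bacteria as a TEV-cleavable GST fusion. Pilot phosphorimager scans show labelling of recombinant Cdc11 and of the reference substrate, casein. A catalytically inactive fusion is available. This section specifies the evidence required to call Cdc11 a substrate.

Compare cleaved, repurified Hrr25 with mock-treated fusion from the same batch, testing both substrates together. GST preparations can phosphorylate additional proteins, and neither normal casein labelling nor a silent mutant excludes this.

The primary measure will be Cdc11 signal divided by casein signal, each background-subtracted, at matched enzyme molarity, time and exposure within the linear range. A preserved ratio with a silent mutant will support direct phosphorylation in vitro. Selective loss of Cdc11 labelling will be reported as dependent on the tagged preparation. Loss of both will prompt a check for enzyme damage.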